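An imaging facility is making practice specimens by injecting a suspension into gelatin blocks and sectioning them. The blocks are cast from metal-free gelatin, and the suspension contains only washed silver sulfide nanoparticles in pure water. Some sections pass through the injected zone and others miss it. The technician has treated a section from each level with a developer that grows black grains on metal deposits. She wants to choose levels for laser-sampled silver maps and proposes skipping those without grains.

The right choice follows from how each signal arises. Autometallography grows a visible grain around a reactive inorganic deposit, and about ten metal sulfide molecules can suffice. Laser ablation ICP-MS counts the element in any form, but needs roughly 0.05–0.8 µg/g.

Write total metal as T = R + U, where R is the reactive portion and U is the portion that cannot be developed. The stain responds to R and the map to T. An absence of grains shows that R is tiny, so it predicts a blank map only if U is also small.

In tissue such as human locus ceruleus, U is unknown, and unstained cases often yield metal maps. Every case then needs both measurements. Here, however, the only metal is washed silver sulfide, which is just the kind of deposit that develops. U is effectively zero, T equals R, and the more sensitive test is a sound screen. The technician can proceed as she proposed.

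1. Confirm that a known positive developed in the same run and that uninjected gelatin stayed clear.
2. Inspect each stained section, record where the grains lie, and set aside levels without any.
3. Take an undeveloped neighbouring section from each positive level, since the developer itself adds silver.
4. Map silver-107 across the injected zone and its surroundings. A 7 µm section and a 50 µm spot are reasonable starting points.
5. Set the threshold from blanks and surrounding gelatin. Accept signal that follows the injected zone, distrust cut edges, and check doubtful signal against silver-109.
6. Keep the levels that map clearly as practice specimens. Faintly stained levels may fall below the instrument's detection limit.

No silver-removal control is needed to identify the grains, because the blocks contain no mercury or bismuth that could have seeded them.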